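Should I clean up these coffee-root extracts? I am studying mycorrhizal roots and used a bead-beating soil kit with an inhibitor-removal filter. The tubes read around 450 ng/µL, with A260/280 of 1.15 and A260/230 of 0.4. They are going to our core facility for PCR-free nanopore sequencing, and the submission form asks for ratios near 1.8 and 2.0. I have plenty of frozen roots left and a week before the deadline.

Most people would clean up or re-extract, and here that is right. Rejecting root DNA on its ratios is a mistake when the job is endpoint PCR of a short, multicopy target, because a heavily diluted extract can still supply enough template. Your library is PCR-free, so it needs plenty of clean, intact DNA and cannot rely on dilution followed by amplification. Purify the extracts or use the facility's recommended extraction. Then recheck both ratios, measure the concentration with a DNA-binding fluorescent dye, and check fragment length before submitting.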